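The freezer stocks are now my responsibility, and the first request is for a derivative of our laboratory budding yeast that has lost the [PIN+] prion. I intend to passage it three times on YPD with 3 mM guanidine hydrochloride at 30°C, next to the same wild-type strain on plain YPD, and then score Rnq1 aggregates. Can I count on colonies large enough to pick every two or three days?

A colony reaches picking size through repeated divisions, so my schedule depends on how freely the cells divide on the drug. On rich agar at about 22°C, 3 mM guanidine holds back even wild-type laboratory yeast and can leave nothing to pick. My passages are at 30°C, though, where growth on that dose is nearly normal, so the problem does not arise. The usual timing applies. I'll streak the first plates today, restreak every two or three days, and score the aggregates after the third passage.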